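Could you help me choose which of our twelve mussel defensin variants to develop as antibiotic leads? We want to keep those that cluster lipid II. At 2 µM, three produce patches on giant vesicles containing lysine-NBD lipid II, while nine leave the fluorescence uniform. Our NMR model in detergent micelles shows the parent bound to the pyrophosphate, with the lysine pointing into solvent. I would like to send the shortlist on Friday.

Keep all twelve for now, because your screen may be ranking tolerance of the dye. NBD on the lysine can hide clustering by a defensin that engages the pentapeptide. Your model cannot exclude this, since micelles can misrepresent the interface, and the stem's backbone can be held while the lysine side chain moves freely.

1. Obtain lipid II with an unmodified headgroup and NBD at the tail's omega end, made by clicking NBD-alkyne onto omega-azido lipid II.
2. Rescreen the parent and every variant at about 0.4 mol% probe in DOPC, including untreated vesicles.
3. Before accepting or dropping a variant, examine its assembly by atomic force microscopy on bilayers with and without 1 mol% native lipid II. Label effects have been little explored, so let this settle disagreements between probes.
4. Titrate the remaining candidates around their minimum inhibitory concentrations in 1:1 DOPC/DOPG, with and without 1 mM calcium, since charge and calcium can change what forms.

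Shortlist those that assemble on native lipid II at relevant concentrations. Whether assembly causes killing needs separate evidence.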